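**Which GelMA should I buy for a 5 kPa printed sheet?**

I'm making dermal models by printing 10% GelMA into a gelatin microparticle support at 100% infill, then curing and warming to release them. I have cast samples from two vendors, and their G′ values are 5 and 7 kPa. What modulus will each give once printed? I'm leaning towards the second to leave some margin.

The gelatin microparticle support is the detail that matters here, probably more than your vendor. Its particles are thought to end up inside the ink and melt into pores, which 100% infill cannot prevent.

Divide each cast value by 15–20. You get around 0.3 and 0.4 kPa, possibly less, so neither ink is likely to approach your target. Even a threefold allowance for dilution and voids would be much too optimistic.

Those are ballpark figures from a thin evidence base, so check before ordering in bulk. Print each ink on three separate occasions, note the pressure and cast controls alongside. Once the support is gone, run 8 mm punches on sandpaper-covered parallel plates at 37 °C, 1% strain and 0.1 rad/s. Cast G′ divided by printed G′ becomes your working factor for that ink and bath.

Your sheets may also swell about twice as much as castings in medium. If 5 kPa is essential, consider moulding them, or reformulate and measure the prints again.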